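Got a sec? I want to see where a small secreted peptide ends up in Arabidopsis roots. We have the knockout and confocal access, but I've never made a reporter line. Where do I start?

I'd fuse a fluorescent protein to the peptide in its genomic context and transform the knockout, so rescue tells you whether the construct works. Include an untagged control, since a fusion can reach the right place yet be inactive.

- Clone the gene with 2 to 3 kb of upstream sequence, its introns and about 1 kb downstream.
- Use mCherry on a short flexible linker, because GFP is dim in the acidic apoplast.
- Check how the precursor is processed. The tag must follow the signal peptide and stay with the mature peptide, so try two positions if possible.
- Transform by floral dip, select about 20 T1 plants, and keep three rescuing lines that segregate 3:1. Allow six to eight months for homozygotes, though you can image earlier.
- Image five-day-old roots with 561 nm excitation alongside untransformed seedlings. Plasmolysis in 0.8 M mannitol helps separate wall from membrane signal. Skip propidium iodide, which overlaps with mCherry.

Run a western before trusting the pattern, since a cleaved fusion can rescue while you image free mCherry.

If yours is a short, heavily processed peptide such as a CLE or CEP, a functional fusion is unlikely. A dye-labelled synthetic peptide, checked for activity, can show binding sites instead. Even larger peptides may not tolerate mCherry, so build a single HA version in parallel for immunostaining. If neither rescues, an ortholog may tolerate a tag that yours won't. If that fusion rescues, image it as a surrogate and check the location against the untagged native peptide, for example by mass spectrometry of root fractions.

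Build a promoter-driven nuclear fluorescent reporter alongside, so you can distinguish where the peptide is made from where it goes.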